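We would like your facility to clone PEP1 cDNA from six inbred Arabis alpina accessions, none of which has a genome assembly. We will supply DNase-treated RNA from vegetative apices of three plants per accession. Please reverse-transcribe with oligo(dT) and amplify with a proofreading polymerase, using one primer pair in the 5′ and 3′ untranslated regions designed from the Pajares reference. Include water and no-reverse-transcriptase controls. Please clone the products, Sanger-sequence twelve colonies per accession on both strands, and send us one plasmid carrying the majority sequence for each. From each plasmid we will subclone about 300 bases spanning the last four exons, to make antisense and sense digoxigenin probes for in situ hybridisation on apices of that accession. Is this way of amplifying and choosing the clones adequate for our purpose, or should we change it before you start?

The plasmids will serve as templates for hybridisation probes, so each needs only to contain about 300 bases that closely match the PEP1 transcripts of its accession. That is a forgiving requirement.

Primers designed from Pajares could mismatch the untranslated regions of another accession, or favour one transcript over another. The PEP1 locus can carry a duplicated first exon, and alternative splicing could add further forms, so the commonest clone need not represent the commonest transcript. That would worry me if you were cataloguing isoforms or deciding which accessions make functional protein. However, transcripts that differ at the 5′ end should share your probe region, and I would expect any of them to give an equivalent probe. A mismatch bad enough to prevent amplification would show up as a missing band, so it would not mislead you.

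Twelve colonies would be too few to find rare alleles, but your plants are inbred, and a few residual substitutions would barely affect a hybrid of this length. The same goes for polymerase errors, which proofreading makes uncommon and comparison among colonies will expose. If a majority clone had a skipped exon or retained intron within the probe region, that would be plain in the sequence before you subcloned it.

Genomic DNA is an unlikely source of trouble, given the DNase treatment, the control without reverse transcriptase and the long introns between the primers. Oligo(dT) priming suits a short, polyadenylated message, and the full insert sequence should readily distinguish PEP1 from its relatives.

I also considered whether the probe might detect other MADS-box transcripts in the apex. The last four exons lie outside the highly conserved MADS box, so you have already chosen the part least likely to do so under normal stringency. Making a probe from each accession also removes the concern that divergence from Pajares might weaken the signal in some of them.

I am confident that this way of amplifying and choosing clones is adequate for your purpose, and we can go ahead as you have specified.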